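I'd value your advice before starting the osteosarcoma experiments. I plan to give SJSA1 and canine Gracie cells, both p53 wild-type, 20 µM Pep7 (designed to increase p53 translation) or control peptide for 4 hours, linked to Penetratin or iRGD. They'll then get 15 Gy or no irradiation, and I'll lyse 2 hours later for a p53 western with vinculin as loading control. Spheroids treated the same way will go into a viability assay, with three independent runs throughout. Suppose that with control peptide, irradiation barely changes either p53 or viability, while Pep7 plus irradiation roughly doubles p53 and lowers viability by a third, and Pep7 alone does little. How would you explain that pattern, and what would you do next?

My first reading is that these cells mount a weak p53 response to radiation and Pep7 sensitises them. Extra translation would achieve little while MDM2 keeps degrading p53, but alongside damage signalling it could let p53 accumulate. That fits SJSA1 especially well, since it has amplified MDM2.

Could the flat control just mean too little radiation? At roughly 20–40 double-strand breaks per gray, 15 Gy gives several hundred per cell, and a few gray normally raises p53 within two hours in responsive cells. Besides, the same dose has an effect when Pep7 is present. Underdosing doesn't explain this, so I wouldn't raise it.

Next I'd test whether p53 knockdown or knockout removes the viability loss, measure p21 and PUMA, and label nascent p53 to confirm increased translation. I'd also run clonogenic survival at about 2–8 Gy to quantify the lasting effect, since viability assays count arrested cells as alive.

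The interpretation I'd work from is that Pep7 strengthens a blunted p53 response and radiosensitises these cells.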